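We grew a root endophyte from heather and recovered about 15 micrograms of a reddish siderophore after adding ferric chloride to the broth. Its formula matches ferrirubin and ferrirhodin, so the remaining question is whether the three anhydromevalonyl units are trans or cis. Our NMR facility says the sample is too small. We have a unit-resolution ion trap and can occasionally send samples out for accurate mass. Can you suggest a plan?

Most people would start by fragmenting the red complex, but both isomers give much the same spectrum in that form. Free the ligand first, and your trap can probably answer the question without chemical degradation.

Try part of the sample, because the procedure comes from larger-scale work. Give it 30 minutes in water at 60 °C with excess 8-hydroxyquinoline. After five chloroform extractions, clean up the aqueous layer on C18. Spray in positive mode, select the protonated ion at m/z 958.5, and apply several normalized collision energies centered on 35%.

The trans ligand ejects an internal hydroxyornithine but keeps its three acyl units, so 828 will be among the tallest peaks, accompanied by 716 and weaker 759 and 629. The cis ligand mainly drops one acyl unit after another, giving 846, 734 and 622 and little else.

On your instrument, the mere presence of 828 proves nothing. Cis produces a little through a 130.063 Da loss, which you cannot separate from the diagnostic 130.074 Da. Judge its height and its companions, and send out for accurate mass if possible. Report an MS/MS assignment, and obtain standards if neither pattern clearly wins.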